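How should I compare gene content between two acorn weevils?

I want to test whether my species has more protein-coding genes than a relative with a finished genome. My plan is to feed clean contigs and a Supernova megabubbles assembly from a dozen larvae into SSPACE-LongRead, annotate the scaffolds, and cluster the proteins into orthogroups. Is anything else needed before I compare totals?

A library from a dozen larvae samples many versions of each chromosome, and the megabubbles export writes alternative haplotypes into a single FASTA. Your guide can therefore hold the same locus several times.

Using such a guide in SSPACE-LongRead inflates length and gene number, and can duplicate most BUSCOs from clean contigs. This is known from one weevil species, and presumably happens because the alternatives get placed as distinct loci. In your comparison, that inflation would look just like the result you hope to find.

Sequence one larva, export with `--style=pseudohap2`, and treat one output file as your assembly. Given single-individual reads, you keep BUSCO completeness and lose much of the duplication seen with megabubbles.

Some allelic copies may remain and would still pad your total. Screen for them using duplicated BUSCOs, half-coverage regions, and assembly length above a k-mer size estimate from that larva. Use Purge Haplotigs if they show up, then screen again, and once more if you scaffold. Build your orthogroups from the assembly that clears the screen.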